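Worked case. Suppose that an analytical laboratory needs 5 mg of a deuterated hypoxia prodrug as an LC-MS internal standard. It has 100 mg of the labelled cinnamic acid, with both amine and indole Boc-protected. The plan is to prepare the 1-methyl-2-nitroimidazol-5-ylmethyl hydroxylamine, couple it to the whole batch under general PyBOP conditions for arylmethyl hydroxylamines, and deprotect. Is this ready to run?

Notice that a scarce material is being entrusted to a general procedure. A procedure earns that description from the members of a family that behave well, and it cannot promise that another member will even keep. Each new intermediate must be considered individually.

The intermediate to consider here is the nitroimidazolylmethyl hydroxylamine. Experience shows it to be too unstable for a practical route, for reasons that remain unknown. The laboratory would risk activating all its labelled acid with little intact partner available, and might then blame the coupling agent. Chilling cannot be assumed to help.

The plan should be rewritten so that this hydroxylamine is never needed. Convert the acid to its protected hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride, expecting 50–65%. Treat that with sodium hydride (1.0–1.1 equivalents) in dry DMF at −5 °C for 20 minutes. Add an equal amount of the chloromethyl nitroimidazole, a potent alkylator, and stir for 18 hours while the mixture comes to room temperature. Keep the batch small and unheated, because sodium hydride in DMF can undergo thermal runaway. The O-alkyl product should form in about 70–85% yield. Rehearse on unlabelled material, confirm the oxygen-bound methylene by carbon NMR, and only then commit the deuterated acid.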